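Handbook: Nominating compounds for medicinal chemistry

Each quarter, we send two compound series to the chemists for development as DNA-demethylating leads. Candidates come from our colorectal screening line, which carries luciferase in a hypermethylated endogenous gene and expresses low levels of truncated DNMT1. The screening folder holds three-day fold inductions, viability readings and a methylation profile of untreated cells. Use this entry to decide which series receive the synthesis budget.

1. Do not nominate on brightness. In this kind of line, EZH2, EED or class I HDAC inhibition can give tenfold induction or more without demethylation, possibly because truncated DNMT1 recruits repressors poorly.
2. Bisulfite-sequence the promoter after treatment with each candidate and with vehicle. Fund only series that lower methylation, or the chemists may optimize the wrong activity.
3. Include 1 µM tazemetostat and 300 nM mocetinostat separately for 72 hours, alongside parental cells. The evidence rests on one allele in one background, so these controls establish our own line's sensitivity.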